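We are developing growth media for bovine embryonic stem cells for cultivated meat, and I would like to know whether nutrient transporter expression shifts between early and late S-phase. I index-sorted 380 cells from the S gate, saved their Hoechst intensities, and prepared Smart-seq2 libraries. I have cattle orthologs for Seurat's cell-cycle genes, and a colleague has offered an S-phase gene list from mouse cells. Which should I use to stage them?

Use your saved Hoechst intensities for now, because neither list is validated in your cells. Progression markers transfer poorly between systems, and ortholog conversion only changes their names. Seurat also treats two negative scores as G1, so it can give that label to most sorted S-phase stem cells while calling late S cells G2/M. The extent in cattle is unknown. Compare its labels with Hoechst, and discard nothing on the labels alone.

For finer staging, collect new S-phase cells and G1 controls. Separate each cell's chromatin from its RNA with carboxylic acid magnetic beads and sequence both, allowing about four million DNA reads. Normalize 40–80 kb bins to G1 and classify them with a two-state hidden Markov model, masking X, abnormal chromosomes and unreliable regions.

Score each cell as the percentage of bins replicated, keeping 10–90%. Fit generalized additive models of log expression against that score, and take well-expressed genes at a false discovery rate of 0.05. Once their diffusion map follows replication, apply the markers to your 380 cells, check that Hoechst and PLK1 rise along the ordering, and examine your transporters.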